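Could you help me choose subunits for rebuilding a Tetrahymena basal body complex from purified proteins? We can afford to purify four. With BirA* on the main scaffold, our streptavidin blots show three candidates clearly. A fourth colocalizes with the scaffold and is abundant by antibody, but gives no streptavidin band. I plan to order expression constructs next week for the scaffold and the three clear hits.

Put the ligase on the fourth candidate before you drop it from the order. Your shortlist favors proteins that are easy to biotinylate, a property that can outweigh nearness, so you could spend months assembling a complex that lacks a central component. A protein can even carry an active ligase and remain faint, as γ-tubulin does in Dictyostelium. Whether yours is similar is unknown.

First check that the new fusion reaches basal bodies. Run it with a ligase-only control, and identify bands by realigning streptavidin and antibody strips from one wide blot. Then compare the scaffold band with the candidate's tagged and native bands.

If the scaffold is strongly and specifically labeled, keep the candidate in contention. Weak labeling of its own two forms would then suggest that it was missed because it is a poor substrate. Strong self-labeling would send me to look at tag position or local abundance. If both directions are negative, you still have no grounds for exclusion.

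Choose the final four using binding or genetic evidence as well, since band darkness establishes neither affinity nor direct contact.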